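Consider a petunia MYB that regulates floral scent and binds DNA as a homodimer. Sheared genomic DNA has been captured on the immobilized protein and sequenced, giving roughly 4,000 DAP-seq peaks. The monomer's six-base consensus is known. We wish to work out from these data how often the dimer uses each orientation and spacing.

Fragments are captured according to their affinity for the whole protein complex, whether or not each half suits an isolated subunit. For any arrangement, ignoring chance matches, counted pairs = true sites × f, where f is the fraction with both halves matching the consensus.

Distant subunits read DNA almost independently, so f is similar across wide gaps and those counts are comparable. At about 0–1 bp, one subunit's preference can change, driving f toward zero however abundant the sites are. A low count therefore cannot establish absence.

It follows that we must estimate the whole site's matrix with both halves free. Twelve positions allow about 17 million words, which our peaks sample poorly. We therefore use long-insert SELEX with full-length protein, building matrices from enriched seeds and their single-mismatch neighbors.

Scanning at p = 0.00001 gives enrichment = peak hits ÷ shuffled-peak hits. Since one normal half can raise this ratio alone, we also change the other half's informative bases and require a steep fall in matches. Altered arrangements that pass, once confirmed by gel shift, join the conventional ones in our answer.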